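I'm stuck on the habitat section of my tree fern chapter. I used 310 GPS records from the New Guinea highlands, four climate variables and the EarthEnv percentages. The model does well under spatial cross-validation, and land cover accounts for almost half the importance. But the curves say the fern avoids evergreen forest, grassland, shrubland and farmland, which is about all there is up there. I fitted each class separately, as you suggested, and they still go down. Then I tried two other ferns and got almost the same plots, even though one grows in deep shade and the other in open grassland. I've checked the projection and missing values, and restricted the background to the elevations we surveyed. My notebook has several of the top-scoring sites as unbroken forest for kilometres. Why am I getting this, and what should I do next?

My best bet is that the model is learning where the land cover map is unreliable. EarthEnv blends several older satellite classifications, so its percentages reflect agreement as well as cover. Where the maps disagree, as they readily do in cloudy, steep country, a cell's score is split among classes. Unbroken forest can then appear as a mixture, or partly as something implausible. If your records fall in such cells, every familiar class can decline, even when fitted alone. Your notebook and the matching curves for ecologically opposite ferns both argue against a real preference.

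The likely reason all three share those cells is that they share your survey routes, perhaps along particular ridges or valleys. Restricting elevation doesn't remove that bias, and spatial cross-validation can reward it if it recurs across blocks. Real gaps and edges might contribute, but explain the continuous forest sites poorly.

First, extract all 12 classes at your records, background points and those forest sites. They should total about 100, so see where the missing share goes. If it sits in one class, such as mixed trees, deciduous trees or flooded vegetation, your forest is probably being labelled as that, and merging the tree classes may be enough. If it is spread widely over forest you know is uniform, disagreement is the explanation. Totals well short of 100 would mean a missing layer or a processing error.

Then take each cell's largest score as its certainty, excluding open water but including land classes you didn't model. Map it beside suitability and see whether it is lower at your records than at background points, as there is no established cutoff.

Next, refit with background drawn from your survey tracks or from all your plant collecting localities. If land cover importance collapses, it was largely describing where you went. Then replace EarthEnv with ESA WorldCover or Hansen tree cover, summarised within about 100 m of each point and checked against your notes. Compare this with a climate-only model on the same spatial folds, looking at predicted area and map overlap as well as AUC, since similar scores can hide different maps. The shade and grassland ferns make a useful control, because their curves should now separate.

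If they don't, use climate for the distribution model and describe habitat from your field observations. Either way, don't report that the fern avoids forest or prefers edges from these curves. If certainty is low at the best sites, write, "Suitability was highest where land cover was uncertain, including sites recorded in the field as continuous forest."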